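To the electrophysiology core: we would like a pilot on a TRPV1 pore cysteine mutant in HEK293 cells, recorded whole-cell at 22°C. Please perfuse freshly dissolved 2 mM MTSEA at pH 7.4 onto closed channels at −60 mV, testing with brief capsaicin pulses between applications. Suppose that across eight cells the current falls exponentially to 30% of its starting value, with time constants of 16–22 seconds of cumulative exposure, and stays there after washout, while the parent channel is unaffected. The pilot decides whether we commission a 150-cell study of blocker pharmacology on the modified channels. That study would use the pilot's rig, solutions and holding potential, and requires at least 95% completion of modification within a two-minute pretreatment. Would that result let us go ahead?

Reaching 95% completion takes three time constants, so two minutes allows a time constant of up to 40 seconds. The slowest cell, at 22 seconds, would reach about 99.6%. The question is whether that decay reports modification and carries over to the study.

Could the remaining 30% be unmodified channels? If they were reacting like the rest, the current would keep falling. A common plateau across eight cells fits better with a positively charged adduct that reduces current without abolishing it. Persistence after washout argues against reversible block, and the unaffected parent argues against rundown, capsaicin desensitisation or native cysteines as the cause. Current cannot count adducts on all four subunits, but it does show arrival at a stable functional endpoint, which is the practical meaning of completion here.

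Might the cysteine be reachable only during the test pulses? Those come between applications, so the reagent meets closed channels at −60 mV, just as it will during pretreatment. MTSEA can also cross the membrane as its neutral amine, or enter during rare spontaneous openings. That would complicate a claim about where the gate lies, but either route should operate equally with the same rig, solutions and voltage.

What could change over 150 cells is the time the reagent spends waiting in the reservoir. MTSEA hydrolyses at pH 7.4, with a typical room-temperature half-life on the order of ten minutes. That matters little during a two-minute application, but losing half the reagent would stretch the slowest time constant to 44 seconds and lower completion to about 93%. A solution shared across successive cells therefore risks missing the target.

I am confident that this result would justify the study. I would go ahead with the two-minute pretreatment, dissolving the MTSEA in recording solution immediately before each cell's application.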